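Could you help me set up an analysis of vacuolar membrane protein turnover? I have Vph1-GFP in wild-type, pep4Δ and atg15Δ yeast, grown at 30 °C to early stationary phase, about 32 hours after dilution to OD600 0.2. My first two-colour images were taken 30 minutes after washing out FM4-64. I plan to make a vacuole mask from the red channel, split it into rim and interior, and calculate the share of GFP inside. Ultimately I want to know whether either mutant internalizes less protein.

Your ratio depends on the red mask being the vacuolar membrane, and these images cannot guarantee that. A 30 minute chase works during log phase, whereas early stationary wild type calls for about 3 hours. Both mutants move the dye even more slowly, and many cells still carry it at the surface and in puncta after 3 hours. Mask errors would thus vary with genotype and could pass for differences in internalization. Collect new images as follows.

1. Confirm from your growth curves that 32 hours is early stationary phase, and fix that as the imaging time.
2. Prepare cell-free spent medium from each culture for the pulse, washes and chase. This is a precaution, since fresh medium can inhibit the internalization you are measuring.
3. Give pilot samples 2 µM FM4-64 for 5 minutes, wash, and chase at 30 °C. Try about 3 hours for wild type and 3, 4 and 5 hours for each mutant.
4. Record the fraction of cells with a clear rim, verified by transmitted light, and the fraction with surface or punctate dye. Adopt the shortest chase that reliably outlines the vacuole in each strain. This step matters most.
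5. Work backwards to the pulses, because turnover continues throughout the chase. Stain wild type at hour 29 and a mutant needing 5 hours at hour 27. Stain a second wild-type sample alongside that mutant.
6. Where labelling remains incomplete, report how often, and draw masks from transmitted light or a validated independent marker. Many integral membrane proteins enter the lumen at this stage, so Vph1-GFP cannot simply supply its own outline.
7. Only then divide background-corrected interior GFP by total vacuolar GFP.

The delays are known only from limited, qualitative observations. Neither extra time nor extra dye has been shown to give clean mutant labelling, so let your pilot decide whether red masks are usable.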